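When does a signal measure the whole of something? Antithrombin binding is used to detect 3-O-sulfate groups on the polysaccharide heparan sulfate, but it responds to only certain arrangements of them. Cells can stop binding it altogether and retain most of those groups.

Routine genome annotation has a comparable limit. It finds dispersed repeats and short repeated motifs, yet can pass over long tandem arrays, understating how repetitive a genome is. Both procedures deliver a subtotal that is easily labelled a total.

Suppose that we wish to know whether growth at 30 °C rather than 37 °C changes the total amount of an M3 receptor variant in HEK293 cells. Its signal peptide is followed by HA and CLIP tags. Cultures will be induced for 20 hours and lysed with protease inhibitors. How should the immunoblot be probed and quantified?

The lysates will contain one protein at different stages of processing, and a reagent restricted to some stages will yield another subtotal. The tempting reagent is anti-HA, with mature receptor in the position of the unbound sulfates or unlisted arrays. If cooling merely slowed maturation, it could appear to increase the amount of receptor.

Anti-HA can miss this construct's major, mature N-glycosylated band despite denaturation, for reasons not yet established. Probe with anti-SNAP/CLIP. Run parental and uninduced controls, together with cells induced in about 6 µM tunicamycin, where a faster band should replace the mature one near 110 kDa. At each temperature, subtract background, add the mature and immature bands, and divide by the loading signal.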